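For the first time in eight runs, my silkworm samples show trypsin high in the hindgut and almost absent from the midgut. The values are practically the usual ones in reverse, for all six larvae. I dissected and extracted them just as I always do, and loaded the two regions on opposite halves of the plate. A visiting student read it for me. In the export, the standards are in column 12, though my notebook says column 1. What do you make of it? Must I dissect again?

The plate was almost certainly read rotated by 180 degrees, which puts column 1 in column 12 and swaps your gut regions. You shouldn't need to dissect again.

Check the order of the standards. Rotation also reverses the rows, so a standard loaded in A1 will appear in H12. If that fits, remap every well (A becomes H, 1 becomes 12, and so on) and recalculate. Simply swapping the region labels would mismatch the larvae. Keep the original export and note the correction.

If the rows aren't reversed, ask the student whether the template or export was mirrored, and assay leftover extract if doubt remains. Next time, mark the A1 corner before handing the plate over.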